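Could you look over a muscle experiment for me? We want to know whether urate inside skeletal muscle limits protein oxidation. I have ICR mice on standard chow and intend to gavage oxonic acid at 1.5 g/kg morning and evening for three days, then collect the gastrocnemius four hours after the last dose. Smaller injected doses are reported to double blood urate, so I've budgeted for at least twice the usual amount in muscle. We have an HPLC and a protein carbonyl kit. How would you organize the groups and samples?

Establish that muscle urate rises before you spend anything on carbonyls. Injection results don't scale to gavage, and your schedule can leave even plasma urate near saline values at four hours, apparently because uricase is only partly blocked. You could end up comparing groups with the same exposure.

1. Drop the assumed doubling. Accept a published effect size only if species, strain, route, dose, duration, purine intake and sampling time all match yours.

2. Choose a candidate regimen. Adding 1.5 g/kg inosine to each dose gives only about 120 µM in plasma, the low end of normal for people. A precursor isn't always necessary, as oral potassium oxonate at 250 mg/kg daily for seven days can raise urate in Kunming mice. With that option, you would need to establish the size and timing of the rise and check for accompanying kidney injury.

3. Pilot saline, inhibitor, inosine and the combination, collecting plasma at roughly one, two, four and eight hours. The evidence is thin and laboratories get different results, so this is your check on my expectations.

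4. Measure muscle urate at your intended harvest time. The combination can raise plasma levels while leaving tissue unchanged. Plasma also drifts back over one to three days once dosing ends.

5. Put plasma straight into ice-cold 5% perchloric acid and run it within a day. Make fresh urate stock at about 0.5 mg/mL, since alkaline 5 mg/mL stocks can crystallize during long refrigeration.

6. Start the plasma curve with a top standard near 300 µM, about 50 µg/mL, and extend it low enough to quantify saline and inhibitor-only samples. Adjust it after the pilot and validate muscle separately.

If muscle urate rises with the combination, compare its carbonyls with those from inhibitor alone, using the inosine group to detect the precursor's own effects.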